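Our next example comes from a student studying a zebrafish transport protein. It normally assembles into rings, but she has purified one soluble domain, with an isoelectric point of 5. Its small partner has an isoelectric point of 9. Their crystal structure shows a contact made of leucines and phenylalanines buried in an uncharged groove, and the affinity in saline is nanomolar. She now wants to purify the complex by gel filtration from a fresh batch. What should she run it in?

Look at what lines that groove. The contact is hydrophobic, and that tells you more than the two isoelectric points, which describe the proteins as wholes.

I can see why some of you want to take the salt out. We have an acidic protein, a basic partner and a domain removed from a larger assembly. If they met through oppositely charged patches, you would have good reason. Salt would screen the attraction as the column pulled them apart, and even 50 mM NaCl could be far too high. You would then begin around 5 mM, put up with some free basic protein sticking to the resin, and verify binding away from the column.

Her complex, however, is held by buried nonpolar side chains, which ordinary salt does not loosen, and it already binds tightly in saline. So she should use a standard buffer, say 20 mM HEPES with 150 mM NaCl. She adds the small partner in modest excess, compares the run with each protein alone, and pools the earlier-eluting fractions that show both bands on a gel.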